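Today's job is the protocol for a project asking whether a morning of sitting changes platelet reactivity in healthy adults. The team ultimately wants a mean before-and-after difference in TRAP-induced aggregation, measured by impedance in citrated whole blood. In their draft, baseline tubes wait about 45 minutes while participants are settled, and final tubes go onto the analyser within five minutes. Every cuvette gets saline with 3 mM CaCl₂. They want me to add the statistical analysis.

The baseline blood rests and the final blood does not. With calcium in the diluent, TRAP responses at five minutes run roughly 30% below rested ones, so this schedule could make sitting look inhibitory even if it does nothing. A paired test would preserve that bias.

I need one interval for both draws before I choose the diluent. My preference is to hold every tube for 45 minutes and keep 154 mM NaCl with 3 mM CaCl₂, which suits blood tested at 30–120 minutes. If immediate testing is essential, I will run both draws at five minutes with plain 154 mM NaCl. Its TRAP response is already full by then and appears to exceed the response with calcium.

Support for that reversal is thin, so I will pilot both diluents on split samples from several donors, at our working interval and at 30 minutes, and calculate the mean paired difference and confidence interval at each. With conditions fixed and delays logged, I can analyse each participant's final minus baseline area.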